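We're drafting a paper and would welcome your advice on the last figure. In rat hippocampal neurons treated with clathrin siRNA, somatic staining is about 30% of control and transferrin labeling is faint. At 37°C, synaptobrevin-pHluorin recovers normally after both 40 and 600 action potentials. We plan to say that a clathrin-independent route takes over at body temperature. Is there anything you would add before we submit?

I would deepen the knockdown first. Faint transferrin labeling doesn't establish that you removed enough. Terminals cope with roughly a quarter of their usual supply, then fail steeply around an eighth, and warming offers no reliable escape. Extend or strengthen the treatment until 10% or less remains, sampling every day. Quantify staining against untransfected neighbors after subtracting background, and make your figure uptake and initial recovery slope versus remaining clathrin. The literature is divided, so let that graph test your claim. For now, write only that retrieval tolerates 70% depletion.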